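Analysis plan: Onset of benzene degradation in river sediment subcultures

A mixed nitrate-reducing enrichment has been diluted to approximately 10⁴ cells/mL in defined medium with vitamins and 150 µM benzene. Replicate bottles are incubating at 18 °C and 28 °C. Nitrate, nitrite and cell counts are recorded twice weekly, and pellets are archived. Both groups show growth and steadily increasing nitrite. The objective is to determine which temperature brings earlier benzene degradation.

The conventional analysis divides nitrite by 10 to 15, but here that could merely rank how quickly nondegraders grow. After heavy dilution, they can produce substantial nitrite before benzene is touched, apparently from medium additives. Early increases will therefore be reported as nitrate reduction with probably little or no benzene consumption.

Onset will be defined by benzene loss, measured by gas chromatography against uninoculated bottles. Each temperature will also have benzene-free and vitamin-free controls, because the identity of the early donors is uncertain.

For each bottle, we will plot nitrite against nitrate consumed and benzene against nitrite, checking whether benzene loss begins where nitrite falls below the one-for-one slope. No fixed nitrite threshold will be used. Background-subtracted nitrite will not be converted either, since that can underestimate later consumption severalfold.

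Pellets will be grouped by degradation stage, with degrader abundance calculated as copy-number-corrected 16S fraction times total count. Assuming denitrification, electrons accepted will be calculated as 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed). The excess over benzene-free controls will be compared with 30 per benzene lost, allowing for biomass.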